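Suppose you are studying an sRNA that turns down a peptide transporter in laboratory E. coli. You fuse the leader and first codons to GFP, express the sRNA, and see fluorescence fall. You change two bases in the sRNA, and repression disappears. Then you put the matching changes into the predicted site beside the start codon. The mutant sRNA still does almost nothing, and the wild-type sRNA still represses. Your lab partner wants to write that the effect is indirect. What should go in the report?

For now, write "inconclusive." Think about what you mutated. Those two bases are changed in every copy of the sRNA, wherever it lands. If that segment pairs at two places on this message, you damaged both duplexes and repaired just one. Rescue can fail, and the wild-type sRNA still has an untouched site to use. You could see exactly these results with a perfectly real site.

So your most important job is to look for the other place. Take the ten to fifteen sRNA nucleotides around your mutation and scan the whole leader and early coding region, allowing wobble pairs. Hide the top site from the software and run it again. Then use your eyes. Keep short, unimpressive matches, even away from the ribosome-binding site.

Say you find one. Draw each duplex, and circle the bases facing your mutation. Pick replacements that restore pairing without disturbing the Shine-Dalgarno core, the start codon or local folding. You want four reporters: wild type, first site changed, second site changed, and both changed. That last one carries four substitutions to answer the sRNA's two.

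Give each reporter empty vector, wild-type sRNA or mutant sRNA, making twelve strains. Divide fluorescence with empty vector by fluorescence with sRNA, always within one reporter, because leader changes can move the baseline.

Now read them together. If only the double reporter responds well to mutant sRNA and escapes the wild type, both sites contribute. If each single reporter responds to both sRNAs, the sites are probably redundant. Check a switch by gel shift, offering each sRNA to the doubly changed RNA. If there is no other site, or the double fails too, consider misfolding, a wrong prediction or your partner's indirect effect.

The evidence for needing both repairs is thin, and in several targets either site suffices. Your panel tells you which kind you have.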